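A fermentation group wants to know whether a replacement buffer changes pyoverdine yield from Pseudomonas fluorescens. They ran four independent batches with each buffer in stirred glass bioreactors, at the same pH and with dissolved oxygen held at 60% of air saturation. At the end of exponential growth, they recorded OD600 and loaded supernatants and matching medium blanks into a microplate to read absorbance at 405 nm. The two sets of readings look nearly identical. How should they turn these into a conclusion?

Within the reader's linear range, absorbance is approximately A = b + kqX, where b is the blank, k is an optical constant, X is culture density, and q is pyoverdine accumulated per unit density. Therefore S = (A − b)/X estimates kq. With equal sample volumes, k cancels in the ratio:

R = mean S(replacement) / mean S(original) = q(replacement) / q(original).

Now suppose that something else caps q in both groups. R could then stay near 1 even though the treatment lowers the capacity to produce pigment. Oxygen shortage may impose such a cap on cultures grown in microplate wells, which is why their negative results call for retesting in shaken flasks at one-tenth fill.

Here, q was established in stirred reactors held at 60% of air saturation. The cells had ample oxygen, and only their supernatants entered the plate. The ordinary ratio therefore answers the question, and no flask experiment is needed.

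Calculate R and its confidence interval, treating batches as replicates. Percent reduction is 100 × (1 − R). If the interval excludes a meaningful change, report no substantial buffer effect under these reactor conditions.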